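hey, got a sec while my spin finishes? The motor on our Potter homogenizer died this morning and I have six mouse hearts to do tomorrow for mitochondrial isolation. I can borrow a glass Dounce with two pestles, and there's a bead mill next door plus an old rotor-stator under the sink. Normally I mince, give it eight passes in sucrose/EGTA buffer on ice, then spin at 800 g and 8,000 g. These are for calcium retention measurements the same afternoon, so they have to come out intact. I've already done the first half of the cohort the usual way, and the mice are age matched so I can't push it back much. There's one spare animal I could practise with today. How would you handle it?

I'd keep your Potter and replace only the drive, since changing homogenizer mid-cohort could shift calcium retention. Chuck the pestle into an overhead stirrer or a clamped variable-speed cordless drill, match your usual rpm, and do your eight passes on ice. Check that it runs without wobbling, and wear eye protection.

Failing that, use the Dounce. Mince very finely and start with about ten loose strokes, then three to five gentle tight ones. Skip the bead mill and rotor-stator, which risk more damage.

Take the spare heart through to calcium retention today, comparing it with your earlier controls. If you can run respiration, look for under about 15% stimulation by cytochrome c. Tomorrow, treat all six identically, alternate experimental groups, and record the batch for your analysis.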